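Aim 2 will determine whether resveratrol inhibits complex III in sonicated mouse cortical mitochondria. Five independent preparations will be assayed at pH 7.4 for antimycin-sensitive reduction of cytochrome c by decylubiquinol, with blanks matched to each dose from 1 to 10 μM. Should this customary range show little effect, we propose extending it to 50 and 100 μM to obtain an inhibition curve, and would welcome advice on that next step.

The fallback concerns me because it adds more of a redox-active substance to an assay whose answer is one rate minus another. Such a substance can open a second route between substrate and product. If that route carries more traffic when the enzyme is blocked, the blank overstates the background in the working reaction, and too much is taken away, even at a matched dose.

At around 50 μM, resveratrol can raise the antimycin-insensitive rate without lowering the total, probably through a side reaction of this kind. The evidence is thin, and the threshold in these preparations is unknown. The applicants could nevertheless obtain just the curve they hope for, and mistake a growing blank for enzyme inhibition.

I would support the higher doses with a revised analysis. The main figure should show total, insensitive and sensitive rates against dose in identical absolute units, with each change calculated from the same preparation's vehicle. If the insensitive rate climbs, resveratrol should be tested without mitochondria against cytochrome c, the quinol and both together, and respiration measured as an independent readout. The applicants should claim support for inhibition from this assay only after establishing that the total falls, and should state how much of the loss comes from the background.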